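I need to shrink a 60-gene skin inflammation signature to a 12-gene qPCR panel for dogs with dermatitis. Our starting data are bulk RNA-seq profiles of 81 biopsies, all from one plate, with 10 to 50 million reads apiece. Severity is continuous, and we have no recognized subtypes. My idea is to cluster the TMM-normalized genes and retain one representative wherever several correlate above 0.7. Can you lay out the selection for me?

Before discarding any gene as redundant, find out whether its correlations come from library size. One scaling factor per biopsy cannot accommodate the many genes whose counts rise out of proportion to the total. Leftover trends can make unrelated genes look interchangeable, or make true duplicates look distinct, and your qPCR panel would inherit those choices. The distortion may be smaller on one plate, but it can occur even when PCA looks fine.

Take L as the log sum of filtered raw counts. Across the whole normalized transcriptome, compute each gene's Spearman correlation with L. For 81 biopsies, about one gene in twenty should land beyond ±0.22 (2/√81). Also plot your 60 candidates against L, including the abundant ones.

If dependence is negligible, cluster as planned. If it is present, fit log expression = a + b·L separately for each gene, and apply your 0.7 threshold to correlations among the residuals. Check whether L follows severity beforehand, because the fit would then strip out disease signal too. Finally, measure the proposed representatives alongside the genes they replace by qPCR before fixing the panel.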